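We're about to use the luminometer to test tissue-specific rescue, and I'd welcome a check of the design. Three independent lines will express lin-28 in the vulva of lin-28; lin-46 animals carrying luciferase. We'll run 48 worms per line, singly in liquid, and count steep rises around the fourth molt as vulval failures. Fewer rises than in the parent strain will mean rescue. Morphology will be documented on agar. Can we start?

Not quite. You're asking a question about one organ with a measurement that sums over the whole animal. A signal like that carries no address, so when damage in different places can produce it, its location is only an assumption. An intervention aimed at the assumed place may then seem to fail because the trouble lies elsewhere.

In your design, the light would be assigned to the vulva, since bursting is known to increase it. Yet many rises in this background can come with damage to the head. Your transgene could work perfectly in the vulva and leave those rises untouched, and you would conclude that it doesn't rescue.

The traces to watch are those in which the fourth dip never comes and a rise stands in its place. These can mark failed shedding of the pharyngeal cuticle, so don't label them as burst or dead. What produces the additional light hasn't been established. Your agar pictures can't settle the matter, because the doubles appear normal there.

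Run the parent strain first, halt after the rises, and mount animals straight from identified wells, including some that dipped normally. Use differential interference contrast at both sites. Score vulval failure only where tissue has come out through the vulva, and score shedding failure where old cuticle remains joined to the mouth plug, sometimes with the pharynx partly pulled out. If the rises prove to be head defects, change your rescue endpoint before testing the lines.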